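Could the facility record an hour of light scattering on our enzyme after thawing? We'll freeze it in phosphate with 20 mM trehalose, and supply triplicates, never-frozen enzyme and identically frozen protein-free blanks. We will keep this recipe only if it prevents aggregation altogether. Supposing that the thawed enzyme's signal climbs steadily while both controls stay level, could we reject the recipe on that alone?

Bubbles or buffer crystals would be most people's concern, but your frozen blanks cover those. You are, though, judging protection through a proxy, and a proxy that misses some failures makes treatments look too good. Post-thaw scattering misses aggregates that formed in the freezer and have stopped growing. A flat trace can thus accompany nearly total precipitation, and approving a recipe requires measuring the sedimented fraction.

For that blind spot to mislead you, you would have to be declaring success. Your supposed result shows aggregation under way, which already fails your criterion. There may well be further hidden precipitate, but it could only make the recipe worse.

So yes, you could reject it with no further measurement. Send the samples as planned, and we'll run the ordinary one-hour traces.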